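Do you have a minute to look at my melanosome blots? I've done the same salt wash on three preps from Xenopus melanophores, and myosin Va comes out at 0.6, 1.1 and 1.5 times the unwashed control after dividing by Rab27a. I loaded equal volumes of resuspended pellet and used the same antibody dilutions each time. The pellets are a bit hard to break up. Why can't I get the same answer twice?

My best bet is uneven sampling of those clumpy pellets, made worse by nonlinear detection. Dividing by Rab27a only corrects loading when both bands are in their linear range, and a salt wash shouldn't add myosin, so 1.5 points to the measurement.

In order of likelihood, I'd fix these:

1. Equal volumes contain unequal numbers of melanosomes. Pellet more gently, pipette until no clumps show under the microscope, and match loads by melanin absorbance before adding SDS.
2. One band is saturated or transfers unevenly. Use fluorescent secondaries and wet transfer, and check the gel for leftover myosin. After heating in sample buffer, spin out the melanin, which can disturb the lanes.
3. Rab27a itself varies. It should survive salt, but check it against a total protein stain or an integral marker such as tyrosinase.

Before making another prep, run one washed and control pair in triplicate beside a twofold dilution series. Scattered replicates implicate loading or transfer, and bands that don't halve implicate detection. If both look good, split one prep into three parallel washes, with a matched mock wash, to test the handling.

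Blot the wash supernatants too, since released myosin is easier to see than a small loss from the pellet. If clumping persists, extract each entire pellet directly in sample buffer.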